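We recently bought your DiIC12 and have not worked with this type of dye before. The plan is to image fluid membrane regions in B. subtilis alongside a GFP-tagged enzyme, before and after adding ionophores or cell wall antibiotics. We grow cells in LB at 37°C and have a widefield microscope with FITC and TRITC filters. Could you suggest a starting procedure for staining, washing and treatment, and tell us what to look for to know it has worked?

Dilute an overnight culture 1:100 into LB containing 1 µg/ml DiIC12 and 1% DMSO, and grow to an OD600 of about 0.3. Wash four times in warm LB with 1% DMSO, which keeps the dye soluble. Keep everything at 37°C, as cooling rearranges the domains.

Treat with shaking for 5 to 10 minutes with ionophores, or 10 to 30 with wall antibiotics, alongside a solvent control. Mount on warm 1.2% agarose and image promptly, using TRITC for the dye.

Untreated cells should show regularly spaced sidewall spots, which 100 µM CCCP should gather into fewer, brighter patches. Wall antibiotics that bind lipid II can also produce patches, so note whether small spots survive beside them in each channel, which may help distinguish your treatments. Smooth staining often means the culture is too old, while specks outside cells indicate precipitate. Check cells without GFP in the FITC channel, since bleed-through can mimic colocalization.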